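Calcofluor staining is meant to distinguish fungal spores outside airway cells from those inside, where the dye cannot reach. However, outside spores also stain weakly, probably because the cells arrest their germination, and so uptake is overestimated. In general, a missing signal is ambiguous whenever the experimental conditions can suppress it.

**Exercise**

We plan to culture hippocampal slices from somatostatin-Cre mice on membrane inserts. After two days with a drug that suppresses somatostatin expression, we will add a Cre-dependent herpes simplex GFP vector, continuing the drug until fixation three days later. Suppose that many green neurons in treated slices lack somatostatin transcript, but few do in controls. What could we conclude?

**Solution**

Membership of a class is being judged by something the treatment turns down, which puts responders in the wrong class. Just as a dim spore may still be outside, a transcript-negative cell may have been a somatostatin neuron last week. Calling it viral leak would discard the drug's effect.

In neonatal mouse cortex, Cre can remain after its driver's transcript and protein become undetectable, allowing prompt labelling without a reporter allele. The mechanism is unknown, and in these slices retention is only a possibility. Stain treated and control slices for Cre and somatostatin on the day of infection. More Cre-positive, somatostatin-negative cells, with unchanged Cre totals, would support it. If Cre-negative slices also show negligible viral labelling, count every green neuron before sorting by marker.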